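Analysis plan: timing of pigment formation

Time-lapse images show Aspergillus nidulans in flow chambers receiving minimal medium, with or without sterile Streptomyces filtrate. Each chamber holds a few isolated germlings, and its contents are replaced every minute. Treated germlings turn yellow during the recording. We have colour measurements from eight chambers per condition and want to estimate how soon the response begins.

We will use the standard comparison with untreated chambers. Nutrient medium becomes a concern when it supports dense mycelium, which barely shows induction, possibly because each cell gets too little inducer. On plates, that calls for nutrient-free agar with separate feeding plugs. Here, a few isolated germlings receive constantly renewed filtrate, so crowding is absent and the medium can stay.

For each chamber, we will subtract starting colour and record when the signal first stays above the control range. We will report median onset with a confidence interval, treating chambers as replicates.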